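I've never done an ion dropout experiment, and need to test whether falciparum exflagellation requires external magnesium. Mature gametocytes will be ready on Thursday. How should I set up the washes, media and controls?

Compare a homemade magnesium-free saline with the same saline plus magnesium. Leave out RPMI, which contains it, and Albumax, which may. Keep 0.1% human serum in the washes and activation buffer, because exflagellation can become erratic with none. That adds only about 1 µM magnesium.

1. Prepare 20 mM HEPES, 120 mM NaCl, 5 mM KCl, 1 mM calcium chloride, 10 mM glucose and 25 mM fresh bicarbonate in ultrapure water, at pH 7.4. Add 10 µL serum per 10 mL, then 1 mM magnesium chloride to half.
2. On Thursday, first confirm good exflagellation in complete medium and in your magnesium-containing saline, since saline may need more serum than RPMI does.
3. Wash aliquots three times in 1 mL of their respective buffer, spinning at about 500 g for one minute. Keep everything at 37°C and omit xanthurenic acid (XA) to avoid premature activation.
4. Activate at equal haematocrit in matching buffer with 100 µM XA at about 21°C.
5. Include magnesium throughout, none throughout, and magnesium-free washes with add-back at activation. Washed and unwashed complete-medium controls will reveal handling losses.
6. Count centres per red cell at 15 minutes, blinded and with staggered starts. Recheck at 25 minutes for delay, and repeat on three cultures.

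Loss with rescue on add-back supports a requirement. If nothing changes, trace magnesium may suffice, so compare 1 mM EDTA with EGTA in calcium-free buffer, including EDTA plus 2 mM magnesium, and recheck pH. If even magnesium-containing saline performs poorly, add more serum, dialysed against magnesium-free buffer, to all saline conditions. Start dialysing on Wednesday so it's ready.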